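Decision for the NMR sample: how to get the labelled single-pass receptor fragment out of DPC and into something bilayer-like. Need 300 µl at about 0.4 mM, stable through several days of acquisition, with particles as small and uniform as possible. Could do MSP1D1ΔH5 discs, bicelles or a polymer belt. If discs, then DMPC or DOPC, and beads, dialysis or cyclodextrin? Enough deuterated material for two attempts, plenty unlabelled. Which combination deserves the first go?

I would go first with MSP1D1ΔH5, DMPC and Bio-Beads. This well-established NMR combination gives roughly 8 nm discs that usually tolerate days at 40 to 45 °C. DMPC also avoids the oxidation risk of DOPC, which I would choose only if the helix needs a thicker bilayer. Dialysis removes DPC slowly, and cyclodextrin needs more dose optimisation. If you do pair cyclodextrin with DOPC, start at about 30 °C for 10 to 15 minutes, since cold assembly gives less uniform discs even though the lipid stays fluid. The best conditions may differ with DPC and this scaffold, so check on empties.

1. Pilot with unlabelled fragment at scaffold:DMPC ratios of 1:40, 1:45 and 1:50. Use about six scaffolds per fragment, giving three discs per helix, to favour single occupancy.
2. Mix about 200 µM scaffold with DMPC dissolved in cholate, keeping final cholate near 20 mM and DPC carryover low. Add the fragment and incubate for an hour at 25 °C.
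3. Add 0.5 to 1 g of washed, damp beads per ml in two portions, and rock at 25 °C for four hours to overnight. If the fragment sticks to the beads, try cyclodextrin.
4. Remove empties by nickel affinity, using tagged fragment and untagged scaffold. This matters because empties would make the final sample too viscous.
5. Run Superdex 200, pool the peak centre and concentrate gently into 20 mM phosphate, pH 6.5, with 50 mM NaCl, 0.5 mM EDTA and 5 to 10% D2O.
6. Hold a full-concentration unlabelled sample at acquisition temperature for several days, then repeat the size exclusion. Check for residual DPC by phosphorus NMR.

You need 120 nmol in the tube, so budget 300 to 400 nmol of fragment and about 35 to 50 mg of scaffold, adjusting to your pilot recovery. Use a Shigemi tube and record a TROSY before starting long experiments. Chain-deuterated DMPC is worth buying for side-chain or NOESY work.

If recovery is poor or the lines are too broad, spend the second attempt on DMPC/DHPC bicelles at q of about 0.3 to 0.5. They often give sharper spectra, although they are less bilayer-like. Polymer belts come last because their size is harder to control.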